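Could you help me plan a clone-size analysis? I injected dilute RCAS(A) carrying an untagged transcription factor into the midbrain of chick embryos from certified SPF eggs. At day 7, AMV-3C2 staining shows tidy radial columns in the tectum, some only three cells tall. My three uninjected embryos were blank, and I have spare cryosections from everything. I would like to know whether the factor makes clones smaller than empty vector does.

Most people would start counting cells per column, but some columns may be uninfected. SPF embryos commonly make endogenous Gag in clone-like patches, and flockmates differ, so three blank controls cannot clear your injected embryos.

Stain the spare sections from both groups with subgroup A-specific envelope antiserum, or hybridize a probe to the subgroup-specific regions of gp85. The endogenous loci are subgroup E. Evidence for the antiserum is thin, so confirm that it stains known infected tissue and spares uninjected Gag-positive tissue. Then compare sizes using only envelope-positive columns.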